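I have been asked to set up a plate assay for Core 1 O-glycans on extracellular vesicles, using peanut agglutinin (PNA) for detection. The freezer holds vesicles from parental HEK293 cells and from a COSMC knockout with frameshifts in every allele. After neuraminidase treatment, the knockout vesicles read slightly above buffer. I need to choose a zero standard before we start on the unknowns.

The natural first move is to set the knockout vesicles to zero, but I could be subtracting real Core 1. Human cells can express COSMC2, a presumed pseudogene that appears to act as an inefficient backup chaperone for the Core 1 synthase, C1GALT1. Frameshifts in COSMC leave that route open.

What I need most, then, is a batch of vesicles from a C1GALT1 knockout of the same line. I will load equal amounts of all three preparations, treat them with neuraminidase and read them at one sensitive setting. Wells without lectin and wells with competing sugar belong on the plate too, although competition only tells me that binding involves carbohydrate.

Taking the synthase knockout as background, I will calculate (COSMC knockout − background) / (parental − background), which gives relative PNA binding. Any reproducible excess is probably Core 1. The backup explanation rests on lectin staining, so I would check it by deleting COSMC2 as well and seeing whether the excess disappears. For now, I am labeling the frozen stock "Core 1 strongly reduced."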